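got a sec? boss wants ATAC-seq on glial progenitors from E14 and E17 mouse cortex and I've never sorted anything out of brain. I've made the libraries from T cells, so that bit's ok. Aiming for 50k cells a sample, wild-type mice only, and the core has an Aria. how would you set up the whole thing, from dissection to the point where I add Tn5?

I'd sort radial glia at both ages, plus glial progenitors at E17. Agree that with your boss first, because E14 cortex is still making neurons and has very few committed glial progenitors. Use CD133 for radial glia, EGFR for the emerging glial progenitors, and CD140a (PDGFRα) for oligodendrocyte precursors, many of which are ventral immigrants at E17.

Pool one timed litter per replicate and aim for three or four replicates per age. Dissect dorsal cortex in cold HBSS, removing the ganglionic eminences and the meninges, which are PDGFRα-positive. Digest in papain at 20 U/mL with DNase at 37°C, about 10 minutes for E14 and 15 to 20 for E17. Add ovomucoid, triturate gently, wash twice to remove the DNase, and filter at 40 µm. You won't need myelin removal.

Stain for 25 minutes on ice in PBS with 0.5% BSA, including a CD45/CD31/Ter119 dump channel, then add DAPI. Bring single stains and fluorescence-minus-one controls. From live, dump-negative singlets, take the CD140a-positive cells first, EGFR-positive cells from the remainder, and then CD133-high cells negative for both. Ask for the 100 µm nozzle at about 20 psi, and collect 60,000 to 70,000 into cold buffer in BSA-coated tubes.

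Spin at 500 g for five minutes at 4°C, ideally in a swinging bucket. Lyse for three minutes on ice in 50 µL Omni-ATAC buffer (0.1% NP-40, 0.1% Tween-20, 0.01% digitonin), wash with 1 mL of Tween-only buffer, and spin for ten minutes. Check and count the nuclei, then resuspend in your Tn5 mix.

Spend one E17 litter on a pilot, checking yields and running qPCR for Sox2, Olig2, Pdgfra and Neurod6 to catch neuronal carryover. Digest half with Accutase, and switch if it preserves staining better. If the rare fractions fall short, use 10,000 to 20,000 nuclei for every sample and scale down the Tn5.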